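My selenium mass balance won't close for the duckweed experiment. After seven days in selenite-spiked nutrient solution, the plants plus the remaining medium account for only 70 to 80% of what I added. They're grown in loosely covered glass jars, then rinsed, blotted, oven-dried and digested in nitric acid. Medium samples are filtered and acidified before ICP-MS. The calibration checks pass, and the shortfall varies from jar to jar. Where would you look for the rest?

I'd look first at what you discard: the film on the jars, the filters and the plant rinses. Microbes and algae take up selenite and can reduce it to insoluble elemental selenium, which would vary between jars. Digest the filters and debris, analyse the rinses, and extract the emptied jars with warm nitric acid.

Next comes volatilisation, since duckweed and its microbes can make methylated selenium that escapes loose covers. If the residues don't close the gap, draw air from a sealed jar through an alkaline peroxide trap during the next run.

Drying and digestion can also lose selenium. Compare oven-dried and freeze-dried halves of one sample, using closed vessels with nitric acid and peroxide, alongside a plant reference material. Calibration checks won't reveal these losses or matrix effects, so spike some finished digests and medium too.

Before any of that, check that your calculation uses each jar's actual final volume and includes any samples withdrawn. Next time, measure selenium at day zero, weigh the jars to track evaporation and include spiked jars without plants. A shortfall in those points to the jars, microbes or medium handling. Unless you trap it, report any remaining gap as unaccounted for rather than volatilised.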